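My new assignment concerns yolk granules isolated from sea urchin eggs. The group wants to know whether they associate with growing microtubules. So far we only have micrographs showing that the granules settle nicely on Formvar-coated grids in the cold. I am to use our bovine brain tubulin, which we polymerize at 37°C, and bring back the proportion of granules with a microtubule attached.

A contact means little if the film itself holds microtubules. Formvar blocked only on ice can do that at 37°C, perhaps because warmth reveals uncoated patches. Prewarming in buffer would leave such patches open, so I need blocking protein present at the assay temperature. The explanation is unproven, and the evidence is mostly qualitative and from another sample type, so I must validate it here.

I will start on ice, adsorbing granules for 10–15 minutes. Next come 10 minutes on 10% normal goat serum with 1:100 protease inhibitors and 3 minutes on 5% bovine serum albumin, both in 20 mM Tris-buffered saline, pH 7.5. My cold rinse will be 80 mM PIPES, pH 6.9, with 2 mM MgCl₂ and 0.5 mM EGTA.

**The step I cannot skip is another 15 minutes on 10% goat serum at 37°C**, again with inhibitors because warmth invites proteolysis.

After a short rinse, grids go onto cold tubulin rich in microtubule-associated proteins, at 2 mg/mL with 1 mM GTP and 5% glycerol. I will allow about 5 minutes in a humid chamber at 37°C, fix for 5 minutes in room-temperature 1% glutaraldehyde, rinse, and negatively stain.

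My first session will omit granules. Counting microtubules per random field, I will use unblocked film to confirm assembly, cold-blocked film to gauge the problem, and twice-blocked film to see whether it is solved. Unless that last set is nearly empty, I will extend the warm incubation and retry.

Some background will persist, so granules must outscore identically blocked latex beads of comparable diameter. I also need granules with GTP alone to check for damage, and tubulin alone to size any mesh-like lookalikes, adjusting a provisional 200 nm cutoff accordingly. Even then I can claim only association, since capture and nucleation would both produce contacts.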